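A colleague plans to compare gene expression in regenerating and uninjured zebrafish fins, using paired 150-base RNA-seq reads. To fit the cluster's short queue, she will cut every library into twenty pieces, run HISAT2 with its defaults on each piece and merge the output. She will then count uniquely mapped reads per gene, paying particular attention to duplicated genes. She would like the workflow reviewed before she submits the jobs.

Align each library in one piece, unless a pilot shows that twenty pieces preserve the gene counts. In deep human data with reads near 100 bases, dividing a sample makes HISAT2 2.1.0 report some otherwise multimapped reads as unique. For paired reads in roughly 8–32 pieces, unique reads gain 1–2% and secondary alignments drop by as much as a tenth or so. That gain is no evidence of better accuracy. The alignment rate moves by less than 0.1 percentage point, so the usual quality check misses it. The size of the shift in zebrafish, and its effect on counts, are open questions that she should settle as follows.

1. Choose a representative library and align it both whole and in twenty pieces, holding the version, index, options and threads per process constant.
2. Align it whole a second time to see how much ordinary reruns differ.
3. Compare unique reads, secondary alignments, read positions and, above all, the gene counts, including those for the duplicated genes. This reveals whether dividing the library matters, though it identifies neither the cause nor the correct output.
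4. If the differences are within rerun noise or too small to affect her conclusions, use the short queue for similar libraries.
5. Otherwise, repeat the comparison with `--no-temp-splicesite` and one trusted junction list supplied to every run. This stops HISAT2 from reusing junctions learned from earlier reads, which is only a suspected cause, so the fix may not work.
6. Compare spliced reads from those runs with the default whole run as well, because the new runs could agree while both miss unlisted junctions.

If the gap closes and the junctions she needs survive, she can divide the libraries under the new settings. If either condition fails, she should move to the long queue and align whole libraries with the defaults.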